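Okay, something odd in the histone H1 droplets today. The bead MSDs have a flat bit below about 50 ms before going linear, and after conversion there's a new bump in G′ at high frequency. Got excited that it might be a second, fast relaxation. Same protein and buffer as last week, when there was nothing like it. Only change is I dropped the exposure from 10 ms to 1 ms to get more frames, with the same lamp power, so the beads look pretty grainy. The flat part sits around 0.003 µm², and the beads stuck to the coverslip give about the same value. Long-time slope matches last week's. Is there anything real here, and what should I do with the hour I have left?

The plateau is almost certainly localization noise, since your stuck beads give the same value. A tenth of the light makes positions less precise, adding a constant to the MSD that converts into a false G′ bump. For a 2D MSD, 0.003 µm² means about 27 nm of error per axis. The matching long-time slope says your viscosity is unchanged.

I'd spend the hour like this:

- Take 15 minutes to record the same field at 1 ms and 10 ms, including stuck beads. The floor should drop sharply at 10 ms.
- Use the next 15 to try 1 ms with up to ten times more light, avoiding saturation and watching for bleaching or heating. A noise plateau falls with brightness, while a real one stays put.
- Spend the rest collecting data at the best setting, with a stuck-bead movie to match. If you can't get more light, go back to 10 ms.

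Today's movies are still good for viscosity if you fit a line with a free intercept. Before converting to moduli, subtract the floor from similarly bright stuck beads, and drop lags where the raw MSD is less than about three times that floor. Any real fast relaxation is below what these movies can resolve.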